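Seeing a high-reading rim in a fluorescence map of membrane tension, you might conclude that a cell's underside is tautest at its edge. But the rim probably arises because the microscope also captures upper membrane there. It reads high even where the cell is not advancing.

In general, a method that pools a structure with its surroundings can give a signal even after the process of interest is switched off.

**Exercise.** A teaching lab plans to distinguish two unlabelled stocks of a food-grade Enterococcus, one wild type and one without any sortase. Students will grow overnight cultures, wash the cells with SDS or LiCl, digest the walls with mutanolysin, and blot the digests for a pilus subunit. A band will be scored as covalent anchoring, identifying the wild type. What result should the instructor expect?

**Solution.** The digest pools protein bonded to the wall with protein merely lodged there. The first matches the cell's underside, and the second matches the upper membrane intruding on the image. Removing sortase may remove only the genuine part of the signal.

Both stocks may therefore give a band, and students could label both as wild type. Whether this particular subunit resists washing cannot be predicted from the analogy.

Even absence from the medium, resistance to both washes and release by mutanolysin together show only tight association, because all can occur without sortase. The instructor should first compare authenticated wild-type and sortase-null cultures, blotting medium, 0.5% SDS and 1 M LiCl washes, and digests at equal cell equivalents. Choose a subunit that moves into the medium or washes in the mutant, and have students score that shift as their evidence of sortase-dependent anchoring.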